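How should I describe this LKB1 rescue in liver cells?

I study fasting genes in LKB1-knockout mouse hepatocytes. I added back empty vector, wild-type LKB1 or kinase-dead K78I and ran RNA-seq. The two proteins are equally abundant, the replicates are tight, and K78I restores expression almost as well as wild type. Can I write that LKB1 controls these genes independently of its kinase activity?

Best answer: Not yet. Despite its label, K78I reportedly keeps roughly 10% of normal activity. It can restore near-normal transcription, and even anti-PD-1 sensitivity in tumors, while looking null for tumor growth. Your genes may simply need little activity.

Add inactive D194A at matched protein levels, and check phospho-AMPK against empty vector, since residual activity may differ in hepatocytes. If D194A resembles the knockout while localizing and binding partners normally, low activity probably suffices. If it also rescues, kinase independence is supported. Until then, call K78I hypomorphic, meaning partly active.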